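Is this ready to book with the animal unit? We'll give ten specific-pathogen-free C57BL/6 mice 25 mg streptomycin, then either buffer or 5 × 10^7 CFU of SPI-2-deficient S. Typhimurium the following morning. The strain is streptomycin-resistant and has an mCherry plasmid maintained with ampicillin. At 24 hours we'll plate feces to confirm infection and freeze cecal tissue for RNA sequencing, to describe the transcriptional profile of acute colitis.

Your only checkpoint measures whether the organism is there, while the experiment depends on what the host does about it. After a resident community has been depleted, one is a poor guarantee of the other. The residents that persist differ from drug to drug, and so can the reaction to an identical bacterial burden.

Your mice could all pass the plating check and still provide nearly uninflamed tissue. You would then pay to sequence it, and present a short list of weakly induced genes as acute colitis.

I'd make a change before booking. Streptomycin-pretreated mice often show very little inflammation one day into a SPI-2 mutant infection, even with SPI-1 fully intact. Ampicillin is the more reliable choice, with fecal lipocalin-2 higher by a factor of about a hundred. No one has identified the trigger, and that size comes from only a few colonies.

Confirm that the inoculum retains its ampicillin resistance. Replace the streptomycin, in the buffer controls too, with a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before infection. Pilot this with the mCherry strain itself, since plasmids can affect virulence. Lipocalin-2 should be low just before infection. Book the full run once the pilot shows about 10^9 CFU/g, lipocalin-2 well above 200 ng/g and cecal inflammation on sections at 24 hours.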